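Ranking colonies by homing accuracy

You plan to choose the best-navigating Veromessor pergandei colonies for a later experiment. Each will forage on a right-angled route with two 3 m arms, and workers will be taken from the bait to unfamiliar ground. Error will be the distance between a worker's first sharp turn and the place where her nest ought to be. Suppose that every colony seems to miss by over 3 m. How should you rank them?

Locate the start of search from the later headings before ranking anything. On such routes, workers first turn about half to three-quarters of the way along the outer arm, then travel roughly on the inner arm's bearing. Scatter follows a second turn. Your score would therefore grade colonies partway through directed travel.

1. Record for five minutes, making sure that you capture movement beyond the second turn.

2. Overlay the route with the bait at the release point. Segment the tracks at turns above 60° sustained for at least 20 cm, taking headings from each segment's origin.

3. Test each segment across workers with the Rayleigh statistic, Z = nr² (n is the worker count and r the mean resultant length). Too few workers can conceal direction.

4. Where headings cluster, check their mean's 95% confidence interval, and its width, against the bearings of the arms, bend and release point.

Treat route matches as reorientation. Recalculate error from where probable search begins, shown by scatter or a return towards release, and rank the colonies on those values.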